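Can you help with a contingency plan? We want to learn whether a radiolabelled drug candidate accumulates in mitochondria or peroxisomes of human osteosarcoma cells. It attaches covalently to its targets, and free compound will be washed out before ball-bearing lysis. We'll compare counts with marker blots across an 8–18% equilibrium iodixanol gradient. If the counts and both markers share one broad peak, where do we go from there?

Redistribution of the drug after lysis would normally be the first concern, but covalent attachment and the washout take care of that.

The difficulty is that you are locating cargo by following its carriers, and ranking those carriers on density alone. Carriers that tie on that scale give the same signal whichever holds the cargo. A shared peak could therefore make a drug confined to peroxisomes look evenly divided, and you would miss its selectivity.

Try breaking the tie with sedimentation rate, which grows with the square of diameter. In these cells, a gentle lysate taken through many pelleting steps can separate mitochondrial from peroxisomal profiles better than your gradient does, probably because mitochondria tend to be bigger. This may not hold in every laboratory, so verify it with markers in unlabelled cells first.

After a 200 × g clearing spin, take nine successively harder spins, the last near 120,000 × g, and count every pellet and the final supernatant. Normalise counts and markers to their own totals and compare whole curves. Include lysosomal, endosomal and endoplasmic reticulum markers before naming the site, since the first can shadow mitochondria and the other two peroxisomes.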